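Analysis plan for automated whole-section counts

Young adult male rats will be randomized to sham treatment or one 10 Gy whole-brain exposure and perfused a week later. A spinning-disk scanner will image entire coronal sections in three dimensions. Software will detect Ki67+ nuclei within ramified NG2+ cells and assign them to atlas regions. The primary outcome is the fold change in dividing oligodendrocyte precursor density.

The classifier will also read an Iba1 channel. Dividing microglia can be NG2-positive and mostly remain ramified, so a shape filter admits them. Their roughly eightfold rise under these conditions may enlarge the apparent precursor response.

In several brains per arm, we will measure c, the proportion of detected cells whose nucleus lies within Iba1+ cytoplasm. Multiplying the raw fold change by (1 − c_exposed)/(1 − c_sham) removes their contribution. If either arm has appreciable c, our initial remedy will be to reject Iba1+ detections. Otherwise, we will retain the raw counts.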